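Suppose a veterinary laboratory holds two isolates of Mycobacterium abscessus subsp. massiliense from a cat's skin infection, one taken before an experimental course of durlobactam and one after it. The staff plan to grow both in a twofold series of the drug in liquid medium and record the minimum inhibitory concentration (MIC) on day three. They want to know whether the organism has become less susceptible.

An MIC records where growth stops in one medium by one deadline. Dividing the later isolate's MIC by the earlier one's therefore reveals only resistance that shows under those conditions. Since one dilution is normal scatter, a ratio of two says little.

In type strain derivatives, losing the penicillin-binding protein PonA1 gives a ratio above sixteen on 7H10 agar at five days, yet two or less in 7H9 broth at three. It follows that a flat broth result cannot exclude resistance. My suspicion is that massiliense can behave similarly, and checking costs one plate.

Fill 48-well plates with 7H10 agar containing doubling durlobactam concentrations from 1 to at least 128 mg/L, plus drug-free wells. Spot 15 µL of both isolates and the type strain at OD600 0.05. Incubate at about 37 °C and find the lowest concentration without visible growth on day five. As a first try, I'd count a repeatable ratio of four as resistance.

The laboratory should run this plate beside its broth before calling the isolate unchanged.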